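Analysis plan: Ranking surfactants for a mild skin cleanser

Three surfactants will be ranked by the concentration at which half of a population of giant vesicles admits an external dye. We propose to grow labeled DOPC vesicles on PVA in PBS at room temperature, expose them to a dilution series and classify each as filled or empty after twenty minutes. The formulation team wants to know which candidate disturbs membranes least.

The ranking requires separate vesicles with equal exposure to surfactant. DOPC swollen on PVA in PBS forms packed, surface-bound hemispheres, and the customary tap dislodges dense clusters whose inner members are hard to score and may be sheltered. Sonicating adds membrane defects before any surfactant arrives.

We will use neither treatment. Films will carry about 1.3 µg/cm² of lipid and will be harvested by gently pipetting 200 µl of buffer up and down just above the surface. Filled fractions will be calculated from vesicles that are single and visibly intact before dosing.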